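A blue dye changes colour when bacterial compounds strip away its iron, letting microbiologists rank soil strains as iron scavengers. Feed every strain succinate, however, and a strong producer may barely shift the colour, simply because it needs another carbon source to perform.

Lung researchers face a similar difficulty. Cells taken from tissue need companion fibroblasts in culture, but those companions make stem-cell-derived lung cells lose their characteristic markers. Growing both alike understates their resemblance. In each field, equal treatment is kinder to some subjects than others.

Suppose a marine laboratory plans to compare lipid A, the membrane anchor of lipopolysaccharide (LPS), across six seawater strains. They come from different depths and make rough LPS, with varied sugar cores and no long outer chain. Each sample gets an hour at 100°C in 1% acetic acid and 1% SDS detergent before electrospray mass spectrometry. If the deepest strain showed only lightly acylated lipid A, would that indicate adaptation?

Diverse samples are sharing a borrowed setting, so those least suited to it may reveal only part of themselves. The acid treatment, which frees the anchor, is the counterpart of succinate or fibroblasts. An apparent adaptation might just be the fraction that came loose.

Among bacteria with long-chain LPS, one strain can need about four times the acid, detergent and time that suffice for others of its species, probably because of core differences. The evidence is thin, and for these marine strains it is only grounds for suspicion.

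To settle it, check each strain's cleavage by thin-layer chromatography, or follow the disappearance of intact LPS on a gel. Where it persists, raise acid and detergent to 2%, then 4%, sampling hourly for four hours. Use the mildest effective treatment, since acid can itself remove acyl chains. Confirm any escalated result on an independent preparation by a second method, such as 1 M acetic acid at 100°C for 1.5 to 4 hours.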